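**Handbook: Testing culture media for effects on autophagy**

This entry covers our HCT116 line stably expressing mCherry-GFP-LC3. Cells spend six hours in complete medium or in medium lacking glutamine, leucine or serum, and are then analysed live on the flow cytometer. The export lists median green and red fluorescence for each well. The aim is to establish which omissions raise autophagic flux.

The customary GFP/mCherry ratio can conceal flux, because early mCherry degradation may almost match GFP quenching.

1. Give cells expressing mCherry-GFP without LC3 the same media, to measure nonspecific effects.
2. Divide each line's channel medians by its same-plate complete-medium values, giving comparable fold changes, F.
3. Calculate R = F(LC3)/F(no LC3) per channel to remove those effects.
4. Record 1 − R(GFP) for autolysosome formation and 1 − R(mCherry) for degradation, so shared losses stay visible. Two positive scores support complete flux.
5. Check both colours over a starvation time course, since findings differ among laboratories.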